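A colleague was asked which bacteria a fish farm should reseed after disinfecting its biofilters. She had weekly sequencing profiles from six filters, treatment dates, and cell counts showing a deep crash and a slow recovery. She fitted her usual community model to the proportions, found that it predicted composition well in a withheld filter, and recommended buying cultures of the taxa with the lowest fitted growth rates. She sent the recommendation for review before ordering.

Divide the cell counts by their overall mean and calculate the variance before buying anything. At roughly 1 or more, growth rankings from a log-ratio Lotka-Volterra model cannot support this order. They may bear no relation to rankings from absolute abundances. Interactions usually fare better and treatment effects best, surprising as that is when load multiplies interactions alone. Her successful forecast offers no reassurance, because composition can be predicted well with unreliable growth coefficients.

She should multiply smoothed proportions by the scaled counts, then regress weekly log-abundance changes on preceding abundances and disinfection. Both this model and her original need ridge penalties, chosen separately for growth, interactions and treatment by withholding filters. She can then subtract the reference taxon's coefficients from the absolute model and correlate the models class by class. This check is essential, since the pattern rests on a little mouse data.

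If growth disagrees, she should withdraw the ranking and select taxa with strongly negative disinfection effects, measured against the steadiest taxon, for a pilot reseeding.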